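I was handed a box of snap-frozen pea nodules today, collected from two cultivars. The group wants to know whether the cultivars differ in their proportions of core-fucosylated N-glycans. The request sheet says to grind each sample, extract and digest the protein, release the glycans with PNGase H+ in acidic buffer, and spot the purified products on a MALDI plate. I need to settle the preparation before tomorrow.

Frozen nodules would worry me if I were digesting on sections, where unfixed glycoproteins may wash off or stay inaccessible. For that job, I would default to formalin and paraffin, although labs disagree on the need. Here I am collecting the protein in a tube and digesting it in solution, with buffer setting the pH. There is no section to lose it from, and crosslinking would only hinder extraction. I will grind the frozen tissue as requested and include horseradish peroxidase to check that core-fucosylated glycans are released.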